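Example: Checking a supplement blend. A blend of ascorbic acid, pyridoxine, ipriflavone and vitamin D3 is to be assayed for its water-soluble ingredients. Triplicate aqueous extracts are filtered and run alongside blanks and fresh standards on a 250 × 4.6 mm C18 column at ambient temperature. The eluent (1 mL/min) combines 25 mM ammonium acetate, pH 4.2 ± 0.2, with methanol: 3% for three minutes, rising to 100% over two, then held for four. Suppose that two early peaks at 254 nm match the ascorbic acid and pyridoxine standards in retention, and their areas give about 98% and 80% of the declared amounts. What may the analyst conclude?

Let's start with the buffer. Ascorbic acid has a pKa near 4.2, so an error of 0.2 units moves it from half ionised to roughly 40% or 60%. Pyridoxine, with a pKa near 5, stays roughly 80–90% protonated. Retention and absorbance could shift a little between buffer batches, but our standards and samples share one eluent, so those shifts cancel. The retention times match, and we have no route here to a 20% loss.

Could extraction run out of capacity? Both vitamins dissolve at hundreds of milligrams per millilitre, assuming the usual pyridoxine hydrochloride, far above assay concentrations. Ascorbic acid is the one prone to oxidation, and we found 98% of it. Ipriflavone and vitamin D3 barely enter water, and any traces would be retained far beyond our early peaks.

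We should also check the arithmetic, because pyridoxine base weighs 82% as much as its hydrochloride. Comparing a result as base with a declaration as salt would produce almost this gap, although nothing given suggests that happened.

With both on the same basis, we may conclude that ascorbic acid agrees with its declaration and pyridoxine is about a fifth short. The assay doesn't tell us whether underfilling, poor mixing or degradation is responsible.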